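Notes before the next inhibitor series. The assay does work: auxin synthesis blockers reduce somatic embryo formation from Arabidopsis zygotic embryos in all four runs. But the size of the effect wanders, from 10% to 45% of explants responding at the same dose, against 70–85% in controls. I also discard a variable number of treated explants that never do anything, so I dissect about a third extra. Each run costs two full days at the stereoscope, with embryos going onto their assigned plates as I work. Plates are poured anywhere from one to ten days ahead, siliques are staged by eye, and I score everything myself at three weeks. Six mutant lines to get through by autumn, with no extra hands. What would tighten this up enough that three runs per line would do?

My best bet is to stop plating straight onto inhibitor. Yucasin can kill freshly dissected embryos, so the treated explants that never do anything may be dead. That is less certain for other blockers, so I'll compare survival after immediate and delayed exposure in the first run.

Plate age and embryo allocation come next. Inhibitor may be decaying over ten days of storage, and filling plates as I go can confound treatment with silique, stage and fatigue. The steadier controls fit variable potency, though stage could also matter more once auxin is limiting.

For the next series:

- I'll give all embryos one day on induction medium without inhibitor, then transfer to inhibitor or matched solvent. That is still days before new embryo identity appears.
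- I'll pour plates one or two days ahead from single use frozen stocks, adding inhibitor at about 55 °C and storing them cold and dark.
- I'll stage the embryos themselves, keeping only bent cotyledon ones within a set size range against a reference photo. Tagging flowers at opening should cut wasted dissection.
- I'll pool small batches in liquid medium and deal them across plates in rotation. Each day gets wild type and mutants, for both treatment and control.
- I'll stop discarding explants that do nothing, since dropping a variable number shifts my percentages. Only damage noted before treatment justifies exclusion.
- I'll score coded plates at three weeks as embryogenic, callus only or no growth, reporting survival separately because dead explants say nothing about auxin's role.

Before dissecting anything, I'll recalculate the four runs with the discards restored, where recorded, and plot response against plate age. If the spread shrinks, the denominator was much of the problem. If older plates gave more embryos, decay is likely. If neither these nor the delay explains the spread, stage is the main suspect, or my dose sits on the steep part of the curve. One wild type run at half, usual and double dose would check the latter.

If the delay stops the losses, I can drop the extra third of dissection. I'll aim for three plates of about 15 per genotype and treatment, with two mutants sharing each wild type control if that fits into two days. That makes nine runs, overlapping during culture.

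I'll test the genotype by treatment interaction in a binomial model allowing for run and plate. Three runs should resolve large shifts in sensitivity, and I'll reserve a fourth for borderline lines.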